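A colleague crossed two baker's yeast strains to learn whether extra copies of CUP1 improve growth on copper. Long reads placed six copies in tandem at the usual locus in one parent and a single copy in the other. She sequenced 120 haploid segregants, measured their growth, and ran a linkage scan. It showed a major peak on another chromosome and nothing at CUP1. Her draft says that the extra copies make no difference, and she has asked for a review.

The natural first move is to rescan with the major peak as a covariate, but that still tests only which parent supplied the region. Even a correctly placed array can shrink or expand between unchanged markers. If segregants with the six-copy haplotype have lost copies, a real effect can vanish from the scan.

She should count copies in every phenotyped segregant, ideally from the assayed culture, by dividing mean deduplicated depth over the repeat unit by depth over single-copy flanks. Plotting these counts by haplotype will show whether this array changed, which cannot be assumed either way.

Next, she should tabulate copies against the major-peak allele, note sparse combinations, and fit growth = a + b × copies + c × genotype + d × copies × genotype. Each background needs its own slope and confidence interval, since only one may respond. Repeating the test among carriers of the amplified haplotype helps separate dosage from linked variants.

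Until then, her draft can say only that no haplotype effect was detected.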